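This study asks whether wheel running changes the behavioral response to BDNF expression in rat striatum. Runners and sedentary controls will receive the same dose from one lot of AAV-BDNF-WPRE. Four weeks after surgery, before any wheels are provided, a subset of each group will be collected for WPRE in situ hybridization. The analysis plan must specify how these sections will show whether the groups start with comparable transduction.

Compare background-corrected WPRE density between the groups in the usual way. Density becomes misleading when a vector lacking an open reading frame is compared with a coding vector, because the non-coding RNA tends to appear faint and punctate despite good delivery. Here every rat receives the same coding construct and is sampled before exercise begins, so the transcript should be handled alike in both groups.

1. Process anatomically matched serial sections from both groups together, including uninjected tissue.
2. Capture unsaturated images at fixed settings, with the analyst blind to assignment.
3. Trace the striatum, measure its mean optical density and subtract the uninjected background.
4. Average across sections so that each rat contributes one value.
5. Report the ratio of group means with its confidence interval, and judge it against an acceptable range chosen beforehand.

A single intensity criterion can flag doubtful injections in both groups. If weak or off-target labeling persists on restaining, treat it as a likely delivery failure. Comparable density and placement will support comparable starting transduction.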